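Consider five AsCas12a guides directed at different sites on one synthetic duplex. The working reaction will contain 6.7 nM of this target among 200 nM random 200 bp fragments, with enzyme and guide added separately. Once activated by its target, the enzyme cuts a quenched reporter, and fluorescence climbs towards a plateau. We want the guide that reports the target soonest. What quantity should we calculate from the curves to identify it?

Most people would first compare curves for target alone. To see what that misses, note that fluorescence accumulates as activated enzyme cuts reporter, so delayed activation shifts the rise later. Define the half-time as the first time a trace, minus its no-target control, exceeds half its maximum.

Call this time T for target alone and B with the random fragments. The slowdown is S = B/T, so B = S × T.

Ranking by T is guaranteed to give the order of B only if S is shared. For AsCas12a in random DNA, S differs severalfold between guides, even when their decoy sites should be equally common. Guide 1 therefore loses to guide 2 whenever S₁/S₂ exceeds T₂/T₁. Ranking by S alone also fails, since it ignores starting speed.

Sequence narrows the search. S is generally smaller when the first eight spacer bases are purine-rich, and low GC content seems to help. Yet even such seeds range from about 1.5-fold to threefold, so B must be measured.

Shortlist purine-rich, low-GC seeds, record triplicate curves at 37°C with the fragments present, and choose the smallest mean B.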